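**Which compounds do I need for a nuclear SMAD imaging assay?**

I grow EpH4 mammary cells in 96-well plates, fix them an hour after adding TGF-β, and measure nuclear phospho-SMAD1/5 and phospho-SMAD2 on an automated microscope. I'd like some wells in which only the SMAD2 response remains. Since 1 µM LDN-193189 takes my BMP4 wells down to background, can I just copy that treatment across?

**Best answer**

Expect dimmer but still positive nuclei. That dose only partly blocks SMAD1/5 phosphorylation induced by TGF-β, possibly because inhibited ACVR1 still presents SMAD1/5 to active TGFBR1.

Keep the LDN-193189 and add 0.125–0.25 µM SB-431542. Such mild TGFBR1 inhibition removes the remainder and largely spares SMAD2, whereas the customary 10 µM silences both responses. Titrate across the plate, with unstimulated and TGF-β-only wells as references. Pick the lowest concentration that brings nuclear phospho-SMAD1/5 down to the unstimulated level while phospho-SMAD2 stays nearly as bright as with TGF-β only.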